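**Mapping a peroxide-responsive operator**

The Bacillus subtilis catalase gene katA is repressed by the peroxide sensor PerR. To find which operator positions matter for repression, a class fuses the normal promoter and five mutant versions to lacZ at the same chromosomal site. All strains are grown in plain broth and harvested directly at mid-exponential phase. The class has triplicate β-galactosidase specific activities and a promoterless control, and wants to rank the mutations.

When cultures are dosed with oxidants, the reporter enzyme itself can suffer, and comparisons between agents should rest on mRNA. These cultures, however, grew in plain broth. They differ only in their operators, so the enzyme meets the same harmless conditions in every strain.

The standard calculation is therefore appropriate. Subtract the promoterless value from each specific activity, then divide each mutant's result by that of the normal promoter. Report the means with their uncertainty. The largest increases point to the positions most likely to matter for repression.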